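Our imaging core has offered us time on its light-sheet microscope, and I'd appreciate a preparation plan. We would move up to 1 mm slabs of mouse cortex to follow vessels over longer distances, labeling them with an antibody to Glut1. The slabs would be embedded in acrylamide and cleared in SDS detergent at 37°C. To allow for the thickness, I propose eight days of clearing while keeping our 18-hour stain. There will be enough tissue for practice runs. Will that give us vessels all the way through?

Don't count on extra clearing to carry the antibody inward. In 500 µm mouse cortex embedded and cleared as you describe, an 18-hour Glut1 stain reaches less far after three days than after two. If thicker slabs respond similarly, eight days could give you transparent tissue with unlabeled central vessels, which a light sheet cannot recover.

The effect differs between labs, and your slabs may need more than two days, so run a time course.

1. Clear matched slabs for one, two, three, five and eight days.
2. Wash them equally and stain for 18–24 hours.
3. Image the full thickness with the same settings and orientation.
4. Compare background-subtracted brightness and the depth at which it falls to half maximum. Read them together, since weak binding can resemble deep penetration.

Retain eight days if it performs no worse. Otherwise, select the best shorter time that leaves the center imageable. For the real experiment, also replace the 18-hour stain with fourteen days, a workable time for 1 mm, using 5 µg/mL fluorophore-conjugated antibody at room temperature.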